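Hybrid genome assembly is meant to reconstruct a bacterium's DNA by building a framework from short reads and resolving it with long ones. At extreme GC content, whole gene clusters can be missing from that framework, possibly through library bias or collapsed repeats. Assembling the long reads independently can reveal them.

In general, later stages inherit the omissions of the first.

Exercise

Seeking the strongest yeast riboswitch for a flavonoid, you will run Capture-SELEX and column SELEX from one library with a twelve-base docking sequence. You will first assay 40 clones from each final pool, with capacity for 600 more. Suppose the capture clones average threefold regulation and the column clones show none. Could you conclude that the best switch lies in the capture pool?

Solution

No. The promising pool has passed through an early filter, and good performance among survivors says nothing about what was excluded. Hybridisation to the capture oligonucleotide acts like the short-read framework, and RNAs that enclose their docking sequence are the omitted clusters. Abandoning the column arm would close your independent route to them.

Capture improves the typical clone but can reject the very strongest regulator. Column selection can retain it, perhaps as one clone among hundreds, which a sample of 40 would usually miss. Put the remaining 600 assays into late column pools. That gives about a 95% chance of catching a switch present at one in 200, if one exists. Retransform outliers and check their dose response.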